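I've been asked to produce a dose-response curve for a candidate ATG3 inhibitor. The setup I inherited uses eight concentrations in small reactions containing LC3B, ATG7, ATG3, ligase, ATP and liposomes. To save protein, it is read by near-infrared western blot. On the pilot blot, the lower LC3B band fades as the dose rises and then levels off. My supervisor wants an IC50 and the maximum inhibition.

Before fitting anything, I need to know what that lower band contains. ATG7 AMPylates LC3B upstream of ATG3, and this soluble intermediate can run alongside LC3B-II. My antibody can't be assumed to tell them apart. Complete inhibition could therefore leave a plateau that I'd misread as residual lipidation. I can't subtract one baseline either, since active reactions may consume the intermediate. I have to separate the membranes physically.

1. I'll preclear the protein stocks by centrifugation so that aggregates don't end up in my pellets.
2. Beside the dose series, I'll run tubes lacking ATG3, liposomes or ATP. The first matters most, because it shows what perfect inhibition looks like with AMPylation intact. Leaving out ATP abolishes both species and hides the problem.
3. Before any detergent goes in, I'll spin at around 180,000 × g for 30 minutes and immediately take off all the supernatant.
4. I'll make each pellet and supernatant up to identical volumes in sample buffer and load equal volumes in neighboring lanes.
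5. I'll measure background-subtracted signals within the linear range. Antibodies can recognize LC3B-I and LC3B-II unequally, so I'll check a few scaled-up samples with Coomassie.
6. For each dose, I'll calculate 100 × lower pellet band / every LC3B band in both lanes, and fit those values. The lower supernatant band contributes only to the total.

The lower pellet band should need ATP, ATG3 and liposomes. Pellets from the no-ATG3 and no-liposome tubes will tell me how much protein merely sticks. I'll also follow a fluorescent lipid to check recovery, and spin longer or float the liposomes if it's poor.

The evidence for co-migration comes from long TECPR1 reactions, with the intermediate identified by its requirements, so I can't predict my error. If the soluble lower band is a negligible share of LC3B at every dose, I can return to blotting whole reactions.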